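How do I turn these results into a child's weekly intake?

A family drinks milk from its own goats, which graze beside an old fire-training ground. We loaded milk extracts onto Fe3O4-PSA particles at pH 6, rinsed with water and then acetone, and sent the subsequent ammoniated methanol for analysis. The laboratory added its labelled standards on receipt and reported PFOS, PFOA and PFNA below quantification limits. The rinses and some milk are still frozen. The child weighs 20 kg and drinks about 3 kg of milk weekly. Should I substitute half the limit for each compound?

Do not calculate an intake yet, because you have probably analysed the wrong fraction. Unlike a weak anion-exchange cartridge, Fe3O4-PSA can give up long-chain PFAS to plain acetone within 30 seconds. The methanol that followed probably received only what was left. Standards added on receipt cannot reveal that loss, so even substituting the full limit could badly understate exposure.

**Have the frozen acetone rinses analysed.** Ship them in polypropylene, free of PTFE and other fluoropolymers. For a concentration corrected for preparation losses, also extract the remaining milk as follows.

1. Spike 2 g with labelled standards, then shake with 2 mL of water, 2 mL of acetonitrile containing 0.1% formic acid, and 1 g of sodium chloride.
2. Spin it down, freeze the supernatant for one hour at −20 °C, and filter. This is where the fat is removed.
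3. Make 1 mL up to 20 mL with water and set the pH to 6.
4. Add 20 mg of particles, vortex for ten minutes, and separate magnetically. Extra sorbent or time can reduce recovery.
5. Elute by sonicating for 30 seconds in 2 mL of acetone.
6. Take the particle-free eluate nearly to dryness under nitrogen and dissolve it in 200 µL of methanol.

Support for this procedure is limited to one laboratory's particles, and nobody should treat the distribution across your tubes as established. Before using up the family's milk, put blanks and spiked control milk through your original sequence, adding labels to each fraction afterwards. Each fraction's percentage recovery is 100 × (found − unspiked) / added, adjusted for the aliquot. With labels added at the start, the final procedure should achieve 70–120% recovery and a relative standard deviation under 20%.

Weekly intake in ng per kg of body weight is then the milk concentration in ng/kg multiplied by 3 and divided by 20.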